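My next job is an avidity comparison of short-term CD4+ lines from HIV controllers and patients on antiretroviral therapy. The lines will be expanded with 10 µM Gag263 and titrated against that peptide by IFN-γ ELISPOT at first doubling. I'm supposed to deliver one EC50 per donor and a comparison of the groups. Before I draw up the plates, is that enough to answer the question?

The thing to consider is whether a midpoint could hide a difference at the bottom of the curve. That does happen with Gag293. Controller and treated-patient lines have similar EC50s for that peptide, but controller lines go on responding at much lower doses, most likely because a minority of their cells have high TCR avidity. For Gag293, I would add the lowest concentration giving twice background, then see whether the difference held up with each curve scaled to its top response.

These lines, though, are raised and tested against Gag263. With that peptide, the low-dose end doesn't separate controllers from treated patients, so it exposes nothing that EC50 overlooks. The donor groups, cell type and readout are the very ones for which that is known, and I have no reason to build a second avidity endpoint into the job.

I'll lay out an ordinary titration with no-peptide wells, fit one sigmoid per line and compare the EC50s between groups, as requested.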